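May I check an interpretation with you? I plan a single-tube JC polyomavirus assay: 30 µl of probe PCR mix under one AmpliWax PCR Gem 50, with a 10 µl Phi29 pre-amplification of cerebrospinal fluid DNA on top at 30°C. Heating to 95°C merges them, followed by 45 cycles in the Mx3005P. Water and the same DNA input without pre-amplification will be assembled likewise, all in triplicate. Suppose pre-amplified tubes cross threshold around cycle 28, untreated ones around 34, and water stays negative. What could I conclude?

It helps to follow one viral genome through your tube. At 30°C it sits above solid wax, separated from the PCR reagents, while Phi29 copies it. At 95°C, Phi29 is inactivated, the wax melts and floats, and the copies separate into strands and join the mix below. From then on they are ordinary PCR templates. A genome in the untreated tube makes the same journey without being copied first.

The wax could in principle hinder amplification or the Mx3005P's reading from above. However, it is inert, made for PCR, and forms a clear liquid layer at usual reading temperatures of around 60°C. It is also present in every tube. To mimic six cycles, it would have to change the signal roughly sixtyfold in just one group, which is implausible.

The copies also bring along Phi29 buffer and bulk DNA. These may slow the PCR somewhat, but that would make you underestimate the gain. Similar curve slopes would suggest the effect is small.

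You could conclude that pre-amplification worked in the closed tube and increased the detectable JC target by roughly 50- to 60-fold, or 64-fold at perfect PCR efficiency. The negative water argues against reagent contamination or signal from Phi29 background. Your sample was already detectable without pre-amplification, so a dilution series would be the next step to show a lower detection limit, and the untreated tubes remain the ones to use for estimating viral load.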